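A hurried reader takes a nonsignificant logrank test to mean that two diets give worms equal lifespans. At 25°C, however, diet acts mostly on young adults. The test combines their deaths with later ones, which can wash out or oppose a real early difference.

An unchanged Western blot invites a similar mistake. If the antibody accepts both doubly and singly phosphorylated protein, a drug that strips off one phosphate lowers one form and raises the other, and seems ineffective. Each result needs taking apart before it can be read as negative.

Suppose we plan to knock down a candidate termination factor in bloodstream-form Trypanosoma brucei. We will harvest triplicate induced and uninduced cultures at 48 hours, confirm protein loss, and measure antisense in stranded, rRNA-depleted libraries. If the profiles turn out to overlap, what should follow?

Those profiles combine RNA classes just as the test combines ages and the antibody combines forms, so one class could change unnoticed. No opposing change is needed, because a large constant background would suffice. Depleted libraries carry 10–100 times more baseline antisense than poly(A) libraries, and this probably accounts for their missing the termination peaks caused by base J loss. We could reject a true factor in the same way.

Depletion remains necessary, since it shows the broad increase after histone H4v loss that poly(A) selection mostly overlooks. Complete the pair as follows.

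1. Make stranded oligo(dT)-selected libraries from reserved portions of the same RNA before buying more reads.
2. Where available, include J-null RNA as the poly(A) control and H4v knockout RNA as the depletion control.
3. Count each strand in 5 kb windows at 1 kb steps, as reads per million mapped reads.
4. Divide induced by uninduced within each preparation.
5. Report boundary peaks and unit-wide increases separately, naming the RNA fraction for each.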